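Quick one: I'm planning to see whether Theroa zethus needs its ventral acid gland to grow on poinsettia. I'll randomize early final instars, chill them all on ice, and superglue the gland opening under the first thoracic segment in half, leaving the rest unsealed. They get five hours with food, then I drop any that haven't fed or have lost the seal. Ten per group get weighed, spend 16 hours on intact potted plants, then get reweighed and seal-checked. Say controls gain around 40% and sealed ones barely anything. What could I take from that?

The first consideration is whether anything besides feeding could produce that weight gap. For a larva of roughly 300 mg, a 40% gain is 120 mg. A dab of glue weighs perhaps a milligram and is present at both weighings, while retained secretion would amount to roughly ten milligrams at most and would favor the sealed group. Gut contents contribute more, but they also reflect eating. A potted plant will not run out of leaf in 16 hours, and early final instars should still be growing, so the gap represents a large difference in intake.

The more serious possibility is that glue just behind the head hampers the larva regardless of the gland, since controls receive none. Cyanoacrylate sets within minutes, however, and recovery from chilling, which both groups share, should take well under five hours. Larvae with glued mouthparts or serious injury are removed by the feeding check. Some stiffness could remain and slow feeding, but it would have to abolish nearly all growth in animals that have just shown they can eat. That is unlikely with a small, well-placed seal, unless many sealed larvae fail the check, so exclusions should be reported by group.

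The reasonable reading is that these larvae need a working gland opening to grow normally on intact poinsettia, at least over 16 hours of the final instar. The result would fit the acid helping to disable the latex defense, but would not establish that mechanism or a requirement throughout development. To go further, add larvae glued beside the opening, and sealed larvae fed excised leaves drained of latex. Good growth in both would remove the remaining doubt about glue and tie the gland's benefit to the intact plant's defenses.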